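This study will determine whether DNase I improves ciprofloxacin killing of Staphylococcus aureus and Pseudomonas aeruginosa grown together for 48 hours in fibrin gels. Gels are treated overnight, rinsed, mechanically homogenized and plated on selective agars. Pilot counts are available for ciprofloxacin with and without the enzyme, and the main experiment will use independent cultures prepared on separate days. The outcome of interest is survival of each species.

A cluster of viable cells and an isolated cell each produce one colony. Because DNase may separate S. aureus clusters that resist homogenization, it can increase colony-forming units (CFU) per survivor and offset additional killing. Neither uniform processing nor replication removes this bias, so the pilot comparison will not decide the question.

**Design.** Each run will include vehicle (V), enzyme (E), antibiotic (A) and combination (C) arms. Each species will be enumerated in gels, treatment fluid and rinses, and reported by fraction and in total.

**Contrasts.** We will calculate E − V from mean log10 counts. An increase will suggest dispersal without excluding growth or reduced competition. A null value will not rule dispersal out. We will estimate (C − A) − (E − V) with a 95% confidence interval, blocking by run. A negative interaction will support enhancement only if count inflation is similar with and without ciprofloxacin.

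**Imaging.** Cluster areas and single-cell numbers will be compared in upper, middle and lower planes. TOTO-1 staining of extracellular DNA, with SYTO 60 for cells, will test whether the target was degraded.

**Decisive check.** Plated homogenates will be examined microscopically. If aggregation differs, samples from all arms will be washed free of antibiotic and divided, and one portion will be mildly sonicated. Acceptable settings must bring counts to a plateau, preserve the viability of a dispersed control culture and equalize particle sizes. Neither this procedure nor the interaction adjustment is established for these gels, so both require validation here.

**Interpretation.** Equal A and C counts at matched dispersion will be reported as no detectable extra killing. Lower combination totals despite greater dispersal will be considered a probably conservative estimate of benefit. If counts are equal and dispersion cannot be matched, we will state that recoverable CFU did not differ and that masking remains possible, without asserting that it occurred.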